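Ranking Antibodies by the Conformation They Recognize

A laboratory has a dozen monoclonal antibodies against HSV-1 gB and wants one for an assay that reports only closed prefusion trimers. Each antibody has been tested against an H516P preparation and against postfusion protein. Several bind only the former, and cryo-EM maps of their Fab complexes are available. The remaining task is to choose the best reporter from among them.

An antibody's specificity can be defined only against antigens of known conformation, and this panel lacks a closed antigen. H516P gB occupies an open, primed state. Its proline disfavors a straight central helix, a feature that the closed and postfusion forms share. The selected antibodies may therefore recognize primed gB alone, or a surface common to primed and closed gB.

The missing antigen is made by introducing S392C/A527C, with no proline, into residues 31–904. This disulfide fastens domain II to the central helix in the closed arrangement. The tagged protein is expressed with a signal peptide in human suspension cells and extracted in DDM/CHS at pH 8. Three-dimensional classification should confirm straight helices and a sealed apex.

All twelve antibodies are then retested against closed, primed and postfusion protein, including those that previously bound nothing. A suitable reporter binds only the first, and there may be none.

Because the cross-link distorts the 392 loop, binding should also be tested on wild type, which is roughly 80% closed. Classifying those Fab complexes shows which state each candidate actually binds.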